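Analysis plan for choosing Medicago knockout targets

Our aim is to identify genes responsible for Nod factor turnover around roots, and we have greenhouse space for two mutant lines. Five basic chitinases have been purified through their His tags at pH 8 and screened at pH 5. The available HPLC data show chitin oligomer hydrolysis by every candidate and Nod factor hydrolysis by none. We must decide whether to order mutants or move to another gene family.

No gene will be excluded on this screen, because Nod factor activity can be missed even when chitin controls work. Each protein will be re-extracted at pH 7.5, provided that is well away from its pI. Eluates will immediately receive an equal volume of glycerol and be brought to pH 7.0. Fresh, undialysed enzyme will be strongly diluted into pH 7.0 phosphate assays beside empty-vector controls. Candidates with mass-confirmed products will take priority for knockouts. Since support for these conditions comes from one enzyme, remaining negatives will be retested at pH 5, 6 and 7.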